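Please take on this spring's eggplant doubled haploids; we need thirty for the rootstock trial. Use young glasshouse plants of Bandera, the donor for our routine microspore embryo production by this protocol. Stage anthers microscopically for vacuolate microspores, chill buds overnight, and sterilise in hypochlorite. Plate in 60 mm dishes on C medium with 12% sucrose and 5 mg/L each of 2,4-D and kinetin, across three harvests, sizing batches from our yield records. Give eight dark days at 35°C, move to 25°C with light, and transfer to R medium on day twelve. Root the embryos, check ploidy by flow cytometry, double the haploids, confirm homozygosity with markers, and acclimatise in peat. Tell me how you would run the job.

Getting thirty plants depends first on whether the donor responds, since eggplant genotypes differ greatly in anther culture. Here Bandera already produces microspore embryos routinely by this protocol, and batches are sized from your own records. Young plants and three harvests also limit the risk from a poor flush of buds.

I pause at 12% sucrose and 5 mg/L each of 2,4-D and kinetin, which would be heavy for many tissue cultures. For eggplant anthers, though, these are reasonable induction conditions, as are eight dark days at 35°C, and the transfer on day twelve ends the strong auxin exposure. Staging could matter because the thick anther wall delays the medium's effect while the microspores keep developing. Selecting vacuolate microspores under the microscope is a sensible target, however, and your routine success gives me no reason to shift it or to drop the overnight chill.

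The risk that could mislead the trial is regeneration from the anther wall, giving diploid copies of the donor that pass for spontaneous doubled haploids. Flow cytometry alone would not separate them, but the marker step does, since somatic plants retain the donor's heterozygous loci and microspore-derived plants carry one allele at each. Flow cytometry meanwhile identifies which plants need doubling. Some will be lost during rooting, doubling and acclimatisation, but that is ordinary attrition for sizing batches towards thirty finished plants.

I would run the job as written: stage, chill and sterilise the buds, induce on C medium, transfer to R, then root, check ploidy, double the haploids, confirm homozygosity and acclimatise. I am fairly confident in the method, and the main remaining risk is normal seasonal variation in yield, which the three harvests should cushion.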